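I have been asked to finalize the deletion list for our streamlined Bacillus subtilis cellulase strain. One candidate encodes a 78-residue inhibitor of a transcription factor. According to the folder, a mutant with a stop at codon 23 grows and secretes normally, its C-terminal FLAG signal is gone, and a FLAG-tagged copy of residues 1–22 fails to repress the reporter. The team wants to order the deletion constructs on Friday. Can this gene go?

Deleting the gene removes everything it makes, so I need to know whether the stop mutant did the same. It can still make 22 residues, and a peptide that short can apparently keep full activity. The blot cannot see it because translation ends before FLAG.

The inactive fragment looks reassuring, but FLAG lengthens it by over a third, which could spoil folding, binding or localization. My mutant makes the bare peptide, and nobody has tested that. Here is what I need to do.

1. I will list the possible products, including residues 1–22 and anything from downstream in-frame starts.
2. I will build a null that makes none of them. A stop at codon 2 will do if nothing initiates downstream. Otherwise I will remove all in-frame starts or delete the gene while sparing overlapping ones.
3. I will assay wild type, the exact untagged codon 23 allele, the null and an empty control together. This comparison matters most. Nearly identical transcripts will help me separate peptide effects from RNA effects.
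4. From normalized reporter signals, I will calculate retained activity as (null − mutant)/(null − wild type). A value near zero supports lost repression, while one near or above one means repression survives.
5. I will disregard the FLAG fragment unless it matches an otherwise identical untagged construct. Moving the tag would settle nothing.
6. I will measure growth and secretion in the null under production conditions. If it is normal, the gene can go for that process. If only the null is defective, I will keep the gene and check that the untagged fragment rescues the defect.

Evidence for this trap is thin, and I cannot say how often it occurs. For Friday I will write: "Truncation at codon 23 caused no detectable defect under our conditions. The remaining peptide may be active, so this deletion is on hold."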